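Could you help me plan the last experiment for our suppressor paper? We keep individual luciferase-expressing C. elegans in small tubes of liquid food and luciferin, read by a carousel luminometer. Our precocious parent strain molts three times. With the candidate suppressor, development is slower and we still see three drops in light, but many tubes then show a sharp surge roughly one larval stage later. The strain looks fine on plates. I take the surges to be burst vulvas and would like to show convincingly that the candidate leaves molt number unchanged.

Build the experiment around looking at the heads of the worms in those tubes. A surge standing where a fourth drop should be can mark an unsuccessful attempt to shed the pharyngeal cuticle. Your candidate may therefore have restored a molt that a count of drops misses.

Start by classifying the existing records. Separate regular drops, clean cessation of molting, surges that replace a drop, surges after a completed drop, and unfinished drops. Replacement points toward shedding failure, while a surge after the final molt could be bursting. Flag unfinished drops as possibly aberrant molts.

Next, label molts by their order in each animal. In a slow strain, the third can fall close to the wild-type fourth.

Then run the carousel again and halt it once the surges have appeared. Recover each worm under its tube number, along with suppressor animals whose records look normal. Do not use plate-grown worms for convenience, since animals that fail in liquid can look normal on agar.

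Mount them for differential interference contrast microscopy. At the head, look for old cuticle held on through the mouth plug and for a pharynx partly dragged out. At the vulva, look for extruded tissue. Note any retained late-stage embryos, which suggest that the mother outlived the surge. Starvation could explain their retention, so they do not establish a vulval fault.

Tabulate completed molts and attempts in separate columns, and give the culture conditions. Three drops plus verified shedding failure make a four-molt program with a defective last molt, which you should report as partial suppression.

If the worms have really burst, three is only a lower bound. Prevent vulva formation with cdk-1 RNAi, run an empty-vector control alongside, and watch for additional drops.

Wait for the images before rewriting the paper. The evidence for this interpretation is limited to endpoint anatomy in lin-28; lin-46 animals, and why the light increases is unknown.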